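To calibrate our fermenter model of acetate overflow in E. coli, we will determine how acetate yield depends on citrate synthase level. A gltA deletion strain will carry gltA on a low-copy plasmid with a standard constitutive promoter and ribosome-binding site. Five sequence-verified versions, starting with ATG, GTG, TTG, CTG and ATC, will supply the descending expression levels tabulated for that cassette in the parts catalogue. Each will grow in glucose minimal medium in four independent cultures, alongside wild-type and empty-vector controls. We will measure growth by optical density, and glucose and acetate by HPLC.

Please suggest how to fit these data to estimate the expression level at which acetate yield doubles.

Your estimate will be in units of expression, yet expression is the one quantity you do not measure. The catalogue values presumably came from a reporter, and translation initiation depends on how the start region folds with the downstream coding sequence. With gltA in that position, ATG will probably remain strongest and CTG and ATC weakest, but the spacing could change considerably. Enzyme abundance from a constitutive promoter also shifts with growth rate, which citrate synthase limitation will itself alter.

This matters because similar yields from ATG, GTG and TTG could mean either that the enzyme is in excess or that those constructs make similar amounts. Likewise, an apparent metabolic threshold could be an unexpectedly large expression gap. Growth and HPLC data cannot separate these readings, and a smooth fit could carry the wrong number into your model.

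Other concerns are smaller. Sequencing excludes construction errors, four cultures should capture ordinary scatter, and a low-copy plasmid imposes a modest, shared burden. The empty-vector strain should not grow without a glutamate source, so it cannot anchor the curve at zero, and the weakest constructs may behave similarly.

I would therefore measure citrate synthase specific activity with a DTNB assay in exponential-phase lysates from every growing culture, including wild type, and use activity relative to wild type as the horizontal axis. Take each yield as the slope of acetate formed against glucose consumed over that same phase. Fit a simple decreasing curve, such as a baseline plus an exponential decay, solve for twice the wild-type yield, and bootstrap whole cultures within strains for an interval. If the crossing falls in a wide gap between constructs, report their activities as a bracket, and if none reaches it, report that yield did not double over the measured range.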